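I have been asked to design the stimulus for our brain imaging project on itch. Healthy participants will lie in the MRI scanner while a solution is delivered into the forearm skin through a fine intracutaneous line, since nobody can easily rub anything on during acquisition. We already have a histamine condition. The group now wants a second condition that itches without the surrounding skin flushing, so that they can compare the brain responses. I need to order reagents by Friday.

Most people would load the line with cowhage extract, since cowhage barely flares. But that holds only for spicules. Injection gives about tenfold more flare area, probably by reaching deeper mechano-insensitive C-fibres, so both my conditions would flush. I will order β-alanine for 8.9 mg/mL and BAM8-22 for 0.04 mg/mL, delivered as 50 µL doses. I needn't reject BAM8-22 over mast-cell histamine, because redness should stay local at that strength. The evidence is sparse and my delivery differs, so I will first image skin perfusion outside the magnet, alongside vehicle and histamine.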